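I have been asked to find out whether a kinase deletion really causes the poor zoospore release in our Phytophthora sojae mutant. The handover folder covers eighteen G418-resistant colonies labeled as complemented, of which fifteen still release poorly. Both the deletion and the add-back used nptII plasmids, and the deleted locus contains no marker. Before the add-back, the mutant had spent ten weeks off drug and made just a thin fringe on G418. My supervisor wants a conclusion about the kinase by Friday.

That thin fringe means the recipient still had some resistance. Partly silenced nptII lets many untransformed protoplasts through selection, so my fifteen apparent failures may simply be the original mutant. Averaging them in could wrongly clear the kinase.

I will look for a no-plasmid control, then purify the colonies through single zoospores and genotype them. Only correct replacements that express the kinase like wild type, at its normal stage, can test rescue.

If too few qualify, I need a better recipient. I can keep G418, since new nptII works alongside a completely silent copy. I will subculture sibling mutants without drug and demand no growth at 50 μg/ml beside sensitive and resistant controls, then no nptII transcript by RT-PCR with actin and resistant-line controls. Lingering nptII DNA is acceptable. Because this approach has little testing behind it, I also want mock-transformed protoplasts that regenerate well without drug and give nothing on G418. Then I will retransform, using a construct with synonymous guide-site changes.

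On Friday I will say that these phenotypes cannot yet settle the question.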